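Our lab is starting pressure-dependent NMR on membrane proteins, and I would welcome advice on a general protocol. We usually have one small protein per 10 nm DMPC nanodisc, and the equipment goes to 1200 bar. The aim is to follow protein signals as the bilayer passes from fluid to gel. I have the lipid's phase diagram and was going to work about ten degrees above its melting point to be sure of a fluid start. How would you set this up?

Begin near the melting point, at about 25 °C. An embedded protein can already act like ten degrees of warming, and adding ten more would put the midpoint at or beyond your limit.

For planning, use P ≈ s(T − Tm) + ΔP, with slope s ≈ 60 bar/°C, Tm ≈ 25 °C and ΔP ≈ 600–650 bar. That last term is the protein's contribution, which your diagram omits. Apply this only between 25 and 35 °C, and check each new protein, because the offset's size and sign are not established generally.

To do so, take proton spectra of loaded and empty discs about every 100 bar, with 15-minute waits, and compare the inflections in acyl-chain intensity. Cool if the signal stays strong throughout, or warm if it begins weak. Confirm that warming raises the inflection pressure and that a low-melting unsaturated analog removes it.

Read your protein signals against the loaded curve, watching for broadening and second peaks. Past the transition, the protein probably still touches fluid-like lipid, since in simulations its nearest two shells resist ordering.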